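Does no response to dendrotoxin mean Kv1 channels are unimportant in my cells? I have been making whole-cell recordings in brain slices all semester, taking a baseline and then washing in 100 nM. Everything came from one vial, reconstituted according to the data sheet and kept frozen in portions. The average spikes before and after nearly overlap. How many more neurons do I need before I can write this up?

No number will be enough until you show that your batch is active. Frozen dendrotoxin can weaken over weeks despite correct handling, and weak toxin looks just like unimportant channels.

Work out the stock's age at each recording and plot effect against age. A downward trend is suspicious, although a flat line means little if everything was old. Nulls obtained beyond roughly four weeks need either fresh toxin or a positive control. The cutoff is only a precaution, with no decay curve behind it.

For the control, perfuse the same batch through your own tubing and look for more spontaneous inhibitory currents in Purkinje cells. A response supports your data. Without one, report them as inconclusive and start a new vial.

Also check your sensitivity, because threshold may fall just 1.5 to 4 mV. Block fast synaptic transmission and inject current to bring interspike voltage back to baseline, since sodium channel inactivation can otherwise conceal the shift. Compare averages of 50 or more peak-aligned spikes at a fixed dV/dt, and inspect individual cells and confidence intervals.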